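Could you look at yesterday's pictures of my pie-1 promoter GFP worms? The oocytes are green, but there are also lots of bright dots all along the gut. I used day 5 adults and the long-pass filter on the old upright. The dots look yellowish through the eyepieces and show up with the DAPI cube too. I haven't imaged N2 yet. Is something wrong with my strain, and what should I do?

Your strain is almost certainly fine. I can't see the pictures, but yellowish dots that also show with the DAPI cube are typical of autofluorescent gut granules. They are prominent in older adults, and a long-pass filter lets their emission through. Green oocytes are what you expect from pie-1.

For your next session:

- Image N2 of the same age at the same exposure. It should have the same dots but no green oocytes.
- Use well-fed day 1 adults, which have less background and healthier gonads.
- Switch to a band-pass GFP filter, around 500 to 550 nm, or use a confocal.

If you're stuck with the old upright, look at the gonad where it lies clear of the gut, or dissect it out.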